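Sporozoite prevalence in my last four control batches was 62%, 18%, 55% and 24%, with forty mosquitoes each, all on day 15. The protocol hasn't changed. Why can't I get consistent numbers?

The likeliest cause is that the blood meals differ in infectiousness, which is common even with an unchanged protocol. With forty mosquitoes, sampling alone gives roughly 15 percentage points either way, so your swing from 18% to 62% reflects real batch differences.

Compare gametocyte density, maturity and exflagellation records for the four feeds, along with blood or serum lots. Since the results alternate high and low, also look for anything that alternates, such as the operator, culture line, feeder or incubator. The next suspect is cooling during the feed, so keep blood and equipment at 37 °C, minimise handling time and measure the temperature at the membrane. Use females of the same age and remove all unfed ones, since leaving them in dilutes prevalence.

Next time, dissect about twenty midguts on day 7 or 8. If oocyst prevalence is already low, the problem lies with the feed or early infection. If it is good but glands are negative, check the incubator log and dissect again on day 18, because a slightly cool batch may not be ready on day 15. If prevalence stays low, look for sustained temperatures above about 28 °C, which can stop established oocysts from yielding gland sporozoites, at least for Plasmodium falciparum in Anopheles gambiae. Have someone reread a few gland preparations too.

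Some variation will remain. Split each feed between control and treatment groups and include batch in the analysis, putting extra effort into more independent feeds rather than more dissections per feed.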